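You might see similar retinal damage in treated and sham rats and decide that eye pressure hardly matters. But consider the method. A tight thread around the eye raises pressure, while the sham thread just lies flat. Weeks later, that sham can raise pressure and kill retinal cells too, probably because the loop slowly tightens.

Whenever a dummy procedure delivers some of the real one, the gap between the groups understates the truth. Now let's move to insects.

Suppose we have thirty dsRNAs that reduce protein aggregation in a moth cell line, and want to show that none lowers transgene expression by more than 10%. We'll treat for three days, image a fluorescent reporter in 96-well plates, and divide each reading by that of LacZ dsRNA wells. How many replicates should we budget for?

Before you reach for a power calculation, look at the denominator. LacZ is our flat thread, an intervention that we merely assume is harmless. In fly cells, such a control can lower reporter expression, possibly by accidentally silencing one host gene. In moth cells that's only a suspicion. But if it took away 15%, a hit that also took away 15% would score perfectly, and more replicates would just make us surer of the wrong conclusion.

A surgeon can loosen a thread, whereas we would have to change the sequence. So spend your first replicates on a small plate of LacZ, an unrelated dsRNA and untreated cells, repeated independently. Compare per-cell intensity, with confidence intervals. If all three agree well within 10%, proceed. If only LacZ is low, replace it. Then size the main experiment from the variation between runs, against the control you've validated.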